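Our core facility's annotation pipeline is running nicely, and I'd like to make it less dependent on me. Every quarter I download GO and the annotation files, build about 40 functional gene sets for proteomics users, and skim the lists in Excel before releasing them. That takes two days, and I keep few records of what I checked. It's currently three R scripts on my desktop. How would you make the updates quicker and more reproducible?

I'd turn the three scripts into one targets pipeline, keep it in a shared Git repository, and replace the Excel skim with a report of what changed. Most of your two days probably goes on rereading genes you approved last quarter.

- Define the 40 sets in one CSV, with GO IDs, relations, evidence codes and any excluded branches or manual exceptions with reasons.
- Archive each download with its release date and checksum, and pin package versions with renv.
- Stop the build on empty sets, duplicate IDs, obsolete terms or retained NOT annotations. Give each set a few genes that must appear and a few that must not.
- Generate a Quarto report of additions and removals, with the annotations responsible. Start by flagging size changes above 10%, and review small sets in full. Check the contributing GO terms against each set's definition once, then only new ones, since a faulty is_a link can bring in the wrong genes despite sound evidence codes.
- Release dated, read-only GMT and TSV files with the report, the reviewer's decisions and a version users can cite.

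If targets is unfamiliar, a single script calling the other three is enough at this scale. Add a container only if it must run on several different systems.

First reproduce your last release from its original inputs, if you have them, so code changes don't get confused with GO changes. Then have a colleague run the next update from the README alone. Whatever they need to ask you belongs in it.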